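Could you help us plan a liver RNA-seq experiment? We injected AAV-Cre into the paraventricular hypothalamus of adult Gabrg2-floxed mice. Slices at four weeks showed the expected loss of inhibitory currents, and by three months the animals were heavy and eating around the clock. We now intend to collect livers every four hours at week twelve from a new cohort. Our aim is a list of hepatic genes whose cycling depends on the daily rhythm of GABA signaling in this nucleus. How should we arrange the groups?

Before collecting livers, establish that the nucleus is still there at week twelve. Adult γ2 deletion can give convincing disinhibition at four weeks and kill these neurons by weeks eight to twelve. Your gene list could therefore describe a hypothalamic lesion. Developmental knockouts offer no reassurance, because they probably compensate.

1. Write cell loss into your predictions. Acute activation of this nucleus suppresses feeding, whereas lesions cause obesity and flatten rhythms, as in your mice.

2. Reserve brains at about four, eight and twelve weeks. Stain for cleaved caspase-3 and count neurons with a marker independent of the virus, such as NeuN. Recordings sample only survivors. Include Cre-injected wild types to detect vector toxicity.

3. Record feeding and energy expenditure from before injection, and compare the onset of changes with that of degeneration. Flat rhythms alone cannot distinguish dead neurons from unresponsive ones.

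4. Build the sequencing experiment around gene replacement. Combine the floxed allele with a Rosa26 lox-stop-lox γ2 copy and inject Cre in adulthood, swapping rhythmic expression for constant expression. Replacement during development can miss the effect. Give littermates a control vector.

5. Verify that γ2 protein is near normal and constant across four times of day, that inhibitory currents persist without a day–night difference, and that neurons survive to liver collection.

6. To separate responsiveness from mean activity, add groups clamped low with Kir2.1 and high with NaChBac. Check survival in both, and compare c-Fos after fasting and after two hours of refeeding. If both lose the response and share the phenotype, lost responsiveness is the likelier explanation.

Then compare hepatic rhythms between validated replacement mice and controls, remembering that effects may act through feeding times.

The degeneration evidence is largely qualitative, and excitotoxicity is inferred, so establish your own time course. Wherever neurons have died, do not attribute liver changes specifically to GABA signaling.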